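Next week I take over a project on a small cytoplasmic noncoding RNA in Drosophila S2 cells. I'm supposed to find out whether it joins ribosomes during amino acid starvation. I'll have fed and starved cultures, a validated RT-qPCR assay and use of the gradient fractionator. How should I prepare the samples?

Most people would start with native lysates, and I'll keep those if the RNA runs with ribosomes. But in human cells a ribosome-associated RNA can run light, so I'd check a negative here. I'd first try fixing cells with 0, 0.5, 1 and 2% formaldehyde, deliberately exceeding usual doses. I want the lowest dose giving near-maximal signal at 40S or heavier, with good lysis and an unrelated small RNA staying light. Broader peaks are acceptable. Any shift then goes to an unfixed aptamer pulldown, with a tag-only control, for confirmation.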